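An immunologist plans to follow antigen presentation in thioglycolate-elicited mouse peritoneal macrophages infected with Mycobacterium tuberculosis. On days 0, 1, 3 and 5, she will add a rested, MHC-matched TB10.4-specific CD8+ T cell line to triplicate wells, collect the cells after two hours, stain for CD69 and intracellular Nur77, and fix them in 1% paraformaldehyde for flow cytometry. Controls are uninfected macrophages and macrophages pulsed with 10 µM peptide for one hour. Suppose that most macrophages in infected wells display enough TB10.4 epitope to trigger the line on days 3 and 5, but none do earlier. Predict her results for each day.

Nur77 is induced directly by T cell receptor signalling, with the protein peaking at roughly two to three hours. CD69 becomes detectable over a similar period and continues rising. In a rested line, these markers give a snapshot of the antigen displayed when the T cells are added.

Two hours could be too short if presenting cells were rare or the epitope were below the triggering threshold. On days 3 and 5, however, most macrophages display enough, so T cells will meet one soon after settling. Changes in presentation over time are captured by sampling on separate days.

**On days 0 and 1**, T cells from infected wells will show baseline Nur77 and essentially baseline CD69, resembling those from uninfected wells. **On days 3 and 5**, the proportions positive for both markers will rise clearly, although they need not reach the levels produced by saturating peptide. Peptide-pulsed macrophages will give strong responses on all four days, while uninfected controls stay at background. She will therefore see recognition begin between days 1 and 3 and persist on day 5.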